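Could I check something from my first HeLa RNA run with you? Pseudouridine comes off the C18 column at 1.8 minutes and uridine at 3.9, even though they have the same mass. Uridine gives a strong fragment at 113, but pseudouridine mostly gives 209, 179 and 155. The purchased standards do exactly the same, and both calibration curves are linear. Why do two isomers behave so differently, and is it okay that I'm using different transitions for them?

Yes, different transitions are correct, and your results are just what these isomers should give.

1. They fragment differently because uridine's base is attached through a carbon-nitrogen bond that breaks easily, giving protonated uracil at 113. Pseudouridine has a much stronger carbon-carbon linkage, so it loses water and breaks across the sugar instead, giving 209, 179 and 155.

2. They separate because pseudouridine has an extra free NH, making it more polar and less retained on C18.

Use 245 to 113 for uridine and 245 to 209 for pseudouridine, with 179 or 155 as a qualifier. Quantify each against its own curve, since their responses differ. If you divert early salts to waste, just make sure the valve switches comfortably before 1.8 minutes.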